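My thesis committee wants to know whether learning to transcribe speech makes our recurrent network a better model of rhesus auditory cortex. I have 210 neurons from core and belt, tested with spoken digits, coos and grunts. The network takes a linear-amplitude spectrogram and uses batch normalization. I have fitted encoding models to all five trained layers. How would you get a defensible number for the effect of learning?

Start by making several new copies of the model, each with a different seed and the standard initialization. Watch the batch normalization: its running means, variances and learned scales must all be at their defaults. Feed these copies exactly the spectrogram you use now.

Simply permuting your existing weights would be easy, but it can leave a network less informative about the sound than it was before training. Your effect would grow for the wrong reason.

You then need two linear comparisons. The first uses your linear-amplitude input, with the regression and delays unchanged. This is the health check, and the new copies' earliest layers should approximately tie with it. If they lose badly, plot their activations and look for dead or saturated units.

The second uses the best spectrogram you can select on validation data, with log-mel and cochleagram versions among the candidates. Healthy untrained copies may lose to this one, since their input is uncompressed.

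Give the committee the trained score minus the average score of the new copies, with that stronger baseline alongside.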